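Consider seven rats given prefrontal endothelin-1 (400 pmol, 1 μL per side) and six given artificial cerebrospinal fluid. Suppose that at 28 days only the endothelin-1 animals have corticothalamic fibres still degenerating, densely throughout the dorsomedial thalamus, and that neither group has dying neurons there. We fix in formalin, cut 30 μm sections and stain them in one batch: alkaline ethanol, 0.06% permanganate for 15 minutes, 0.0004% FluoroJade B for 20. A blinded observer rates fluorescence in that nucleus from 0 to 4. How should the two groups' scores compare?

Let's start with what FluoroJade B was developed on: formalin-fixed rodent brain sections containing injured neurons. It relies on degenerating neuronal material being present at fixation, and on permanganate suppressing the background. We have the same kind of tissue and a standard protocol. Does it also need dying cell bodies? It doesn't, because it labels degenerating axons and terminals too. Twenty-eight days could be late for catching acutely dying neurons, but we are told that these fibres are still degenerating, and densely.

We might worry that a diffuse glow without distinct cells is just staining artifact. To erase or create a group difference, though, that background would have to rival the signal from a dense terminal field or track the treatment. With one staining batch, and a nucleus well away from the needle tracks, neither is likely. Fine fibres overlapping through 30 μm should look diffuse at low power, and granular or threadlike at high power.

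So we expect the endothelin-1 rats to score clearly higher, with controls at or near the bottom of the scale. The signal should fill the dorsomedial neuropil without labelled neuronal cell bodies, and we should read it as degeneration of incoming fibres rather than death of thalamic neurons.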